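In chemical mass balance (CMB) models of Kathmandu Valley winter air, omitting natural gas, a source assigned only a percent or two of fine-particle organic carbon, raises the garbage-burning estimate by roughly half. CMB divides measured carbon among sources by fitting their chemical profiles to marker compounds. The shift occurs even though the fit includes triphenylbenzene (TPB), a garbage-burning tracer, alongside polycyclic aromatic hydrocarbons (PAHs) and n-alkanes. Dropping gas because it is small, and trusting TPB to hold garbage steady, therefore hides a large sensitivity. The coal estimate also rises and unassigned carbon shrinks, while fit statistics barely change.

The likely explanation is that garbage and coal take up shared markers, such as PAHs, that gas would otherwise explain. However, the gas profile could be standing in for another missing source, so the carbon assigned to it need not come from gas.

Keep a gas profile in the base run wherever gas is burned locally. In the Kathmandu models, including it improves the fit only slightly, and whether the lower garbage estimate is more accurate isn't established. A natural gas profile is a workable substitute for liquefied petroleum gas, though the match is unverified. Choose sources from knowledge of local fuels, and do not treat less unassigned carbon as proof of a better model.

To check your own model, run the same samples with and without gas, changing nothing else. Compare every source's contribution, because fit statistics alone can miss the shift. If the changes are within the model's uncertainty, the choice matters little. If they are larger, report both estimates.

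Also swap the garbage and biomass-burning profiles one at a time and report the range. At urban and suburban Kathmandu Valley sites, a more smoldering garbage profile raises the garbage estimate about as much as omitting gas does. Other biomass profiles can change the biomass estimate severalfold. Swapping reveals sensitivity but cannot by itself identify the right profile.

Whether omitting gas causes this shift in other cities, seasons or model setups isn't established, and the same goes for other small sources such as kerosene. Run the same check there rather than borrowing a correction factor.

Omitting gas is reasonable where it is not burned. You also need no gas profile to compare TPB concentrations between sites, or to estimate garbage carbon from a TPB-to-carbon ratio alone, although that ratio has its own uncertainty. When you fit several markers together, rerun the model before dropping any small local source, and keep it if the answer moves.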